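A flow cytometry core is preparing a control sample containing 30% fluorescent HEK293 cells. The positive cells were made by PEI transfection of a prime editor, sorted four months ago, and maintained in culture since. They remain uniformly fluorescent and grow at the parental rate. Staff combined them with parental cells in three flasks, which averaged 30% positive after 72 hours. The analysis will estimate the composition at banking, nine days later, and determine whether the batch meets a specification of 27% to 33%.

Use the measured 30% as the forecast for banking day. Both populations divide at the same rate and the fluorescence is stably inherited, so expansion should preserve their proportions.

A fall after 72 hours would be expected if that interval were counted from PEI exposure, when edited cells are thought to be set back by their heavy dose of reagent and DNA. Here it is counted from the mixing of two established cultures. The positive cells have had four months to recover, so the forecast needs no retention factor.

Treat each flask as one replicate. Calculate its positive fraction among live single cells, using parental cells to place the threshold, and report the mean and standard deviation across flasks. Estimate the number of positive cells available by multiplying the planned harvest by 0.30.

At banking, pool the flasks and acquire at least 10,000 live single events with the same settings. Accept the batch if the result lies between 27% and 33%, and record that value on the vials. Otherwise, review the gating and adjust the mixture before freezing.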